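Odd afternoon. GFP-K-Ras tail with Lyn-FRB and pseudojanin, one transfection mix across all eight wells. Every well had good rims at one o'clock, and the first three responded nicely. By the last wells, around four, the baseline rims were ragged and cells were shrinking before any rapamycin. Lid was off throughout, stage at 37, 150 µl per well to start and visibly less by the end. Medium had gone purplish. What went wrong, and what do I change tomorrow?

Your medium evaporated and lost CO2. Three hours uncovered at 37 °C made it hypertonic, shrinking the cells, and the purple colour means it went alkaline. The early responses show your constructs work.

Tomorrow, use imaging medium with 20 to 25 mM HEPES and little or no bicarbonate, or supply humidified 5% CO2. Use about 300 µl per well if they hold it, adjust the rapamycin accordingly, and lift the lid only for additions. Wet tissue inside the chamber helps too.

Better still, split the wells across two slides and keep the second in the incubator. If the lid must stay off, give waiting wells fresh, warm medium every 30 minutes. Repeat your first condition last to check for drift, and exclude today's wells with deteriorated baselines.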